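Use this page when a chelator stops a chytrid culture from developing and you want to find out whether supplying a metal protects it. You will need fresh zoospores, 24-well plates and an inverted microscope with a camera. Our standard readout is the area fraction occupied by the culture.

1. Plate duplicate vehicle, metal-only, chelator-only and combined wells from at least three harvests, adding metal immediately. The controls separate each compound's effects.
2. Span several doses, such as 4, 20 and 100 µM phenanthroline against 100 µM ZnCl₂. Mild exposure reverses unaided, while severe exposure defeats rescue.
3. Record area on day 5, and **do not discard blank-looking plates**. Metal can keep spores viable while growth stays blocked, so this reading may hide all the protection.
4. Replace each well's liquid with 1 mL of plain medium, gently pelleting and returning any floating spores. Treating chelator-only wells the same way prevents you from crediting metal for the effect of fresh medium.
5. Record area again around day 9, when survivors have had time to develop. Look for sporangia, since precipitate also adds area.
6. Report combined minus chelator-only area for both days, because growing during exposure and recovering afterward are different outcomes.

Support for these settings is narrow, so check them in your species. Rescue does not reveal a mechanism, as metal may just bind the chelator.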